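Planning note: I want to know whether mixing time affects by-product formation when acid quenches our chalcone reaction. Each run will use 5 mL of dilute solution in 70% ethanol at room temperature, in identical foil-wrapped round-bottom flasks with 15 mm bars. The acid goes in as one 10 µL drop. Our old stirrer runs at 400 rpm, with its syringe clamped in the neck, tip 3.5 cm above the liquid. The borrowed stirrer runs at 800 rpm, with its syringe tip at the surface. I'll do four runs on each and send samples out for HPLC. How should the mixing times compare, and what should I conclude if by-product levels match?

If stirring alone dispersed the acid, I'd expect doubling the speed to roughly halve the mixing time. With a 15 mm bar and a solvent two to three times as viscous as water, the Reynolds numbers are around 500 and 1,000. Allowing a few tens of revolutions, I estimate a few seconds at 400 rpm and a second or two at 800.

The flasks, bars and volumes match, foil takes care of photochemistry, and such a small addition to a dilute solution should cause little bulk heating. The acid's arrival differs, though. A fall of 3.5 cm gives a speed of about 0.8 m/s, faster than the bar tips move at either setting, roughly 0.3 and 0.6 m/s. A 10 µL drop is nearly 3 mm across, and my liquid is probably only a centimetre or so deep. The impact can drive acid through much of that depth as a vortex ring or broken plume within a fraction of a second. Acid released at the surface gets no such push.

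That matters because a mixing-sensitive by-product forms while the acid is still locally concentrated. I have given the slower stirrer the more vigorous addition, so the two effects oppose each other. The relevant mixing times could be similar or even reversed, and my estimates cannot rank them. Four runs each will measure scatter, but neither replication nor HPLC can tell me whether I actually varied mixing.

As planned, matching by-product levels would carry a real risk of a false negative, and I couldn't conclude that mixing time is unimportant. I'll put both syringe tips at the surface and, before sending samples, film an indicator quench in each setup to confirm that the mixing times differ. If the levels still match, I can conclude that mixing has no detectable effect over that measured range.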